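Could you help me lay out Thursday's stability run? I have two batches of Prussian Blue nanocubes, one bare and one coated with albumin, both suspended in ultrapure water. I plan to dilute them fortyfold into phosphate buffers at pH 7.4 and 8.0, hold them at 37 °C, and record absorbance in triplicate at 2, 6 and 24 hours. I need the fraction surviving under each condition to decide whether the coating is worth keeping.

Most people would begin by diluting each stock in water and calling that 100%. However, entering pH 7.4 buffer blue-shifts the absorption band and cuts its height by around 20% in seconds. This is a reversible response to pH, and a water standard would add it to the slower, real breakdown you want to measure. Here is what I would do.

1. Warm both buffers to 37 °C and record particle-free blanks.
2. Start the tubes one at a time, reading each within a minute of adding stock. This matters most, because every replicate of each batch at each pH needs its own starting value.
3. Use one wavelength, near 685–690 nm, and verify that the pH stays steady.
4. Subtract the blanks, then divide each later absorbance by that tube's starting value to obtain the surviving fraction.
5. Watch the first few minutes closely, especially for bare cubes at pH 8.0. If the signal is dropping fast, extrapolate to mixing time.

Your batches may have different initial steps, so avoid applying any fixed correction.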